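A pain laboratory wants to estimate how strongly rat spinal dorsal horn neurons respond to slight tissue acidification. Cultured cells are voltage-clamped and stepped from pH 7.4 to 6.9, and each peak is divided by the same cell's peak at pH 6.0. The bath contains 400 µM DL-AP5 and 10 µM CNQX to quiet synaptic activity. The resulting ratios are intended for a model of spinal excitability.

For current carried by the acid-sensing channel ASIC1a, this ratio approximates fractional activation:

f = 1/[1 + 10^(n(pH − pH50))].

Taking an illustrative slope n = 3 and midpoint pH50 = 6.72 gives f = 0.22 at pH 6.9. A potentiator that moves the midpoint up 0.1 unit, roughly as glutamate can, gives 0.37. The pH 6.0 reference is already saturated, so normalization leaves this inflation intact.

L-AP5, half of the racemate, is also a potentiator, whereas D-AP5 is not. The ratios may therefore overstate native sensitivity.

It follows that you should record again with 50 µM D-AP5 and 10 µM NBQX in every solution. Since f depends on pH minus pH50, a pH error imitates potentiation, so match solutions within 0.02 units after adding drugs. Verify that ASIC blockade abolishes the response. To retain CNQX, first test it on pH 7.4 to 7.0 steps, with and without glutamate, ideally in ASIC1a-expressing cells lacking glutamate receptors.

Evidence is limited, so compare both isomers in your rat cells, spacing steps over a minute apart.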